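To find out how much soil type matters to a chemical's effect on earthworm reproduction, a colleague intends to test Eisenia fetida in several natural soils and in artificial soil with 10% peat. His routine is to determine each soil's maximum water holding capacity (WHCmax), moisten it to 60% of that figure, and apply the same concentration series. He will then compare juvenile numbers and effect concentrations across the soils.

The moisture step needs changing. Equal percentages of WHCmax produce unequal suctions, and at 60% a fine soil can hold its water many times more tightly than artificial soil. He would be varying water availability along with soil type.

He should bring every soil to pF 1.6, or −40 hPa. Artificial soil gets there near 55% of WHCmax, whereas natural soils can require about 65–80%.

To find each target, he packs sieved soil as for the test and measures dry bulk density and retention in triplicate, from pF 0 to 2.5 or beyond. From a fitted van Genuchten curve he reads the volumetric water content at pF 1.6, then multiplies by water density over dry bulk density. He doses first and tops up each vessel individually, allowing for all water already present. Sandy soil needs watching for poor aeration.

This setting gives valid controls, although it has not been shown to yield more juveniles than 60%. Its purpose is a fair comparison, so I would approve the plan with pF 1.6 throughout.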